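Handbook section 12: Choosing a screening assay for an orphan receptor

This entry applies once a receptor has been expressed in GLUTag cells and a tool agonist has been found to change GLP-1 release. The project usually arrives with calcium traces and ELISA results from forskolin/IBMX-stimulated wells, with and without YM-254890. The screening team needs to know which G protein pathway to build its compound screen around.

Repeat the YM comparison with 300 nM phorbol 12-myristate 13-acetate (PMA) as the stimulus before committing to a screen. YM itself lowers forskolin/IBMX-evoked secretion in GLUTag cells, even at 100 nM. The existing results can therefore exaggerate Gq's role in stimulation or conceal its role in inhibition.

1. Apply PMA for two hours in 1 mM glucose. Expect roughly fourfold stimulation, which YM spares. PMA activates protein kinase C downstream of Gq. Forskolin alone remains suspect.

2. Titrate YM against the agonist's calcium signal, starting near 100 nM with 15–30 minutes of pretreatment. Take the lowest dose giving near-maximal block. Check that calcium responses to 15 mM KCl survive, to guard against general impairment.

3. Collect basal, PMA-only, and PMA-plus-agonist samples, with and without YM, from receptor-expressing and control cells. Read the PMA-only values first, because the analysis depends on their being unchanged by YM.

4. Verify that the receptor's effect is visible, since agonist-driven inhibition can be modest under PMA and constitutive inhibition can vanish. If it is lost, pilot 50 mM KCl, which is largely spared but less well tested. Findings obtainable only with forskolin/IBMX stay provisional until confirmed genetically.

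5. Compute 100 × (PMA plus agonist / PMA only − 1) separately for vehicle and YM across independent experiments. Shrinkage supports Gq, while persistence despite verified block argues against it. Review raw values, since ratios cannot fully repair heavy suppression.

6. Assess Gi/o alongside, using 100 ng/mL pertussis toxin overnight and inhibition by 1 µM somatostatin as the positive control. Forskolin/IBMX is acceptable in this arm because the toxin spares its response.

Build the screen around the pathway that controls release, since a receptor can raise calcium and cAMP while inhibiting secretion. Recheck the stimulus if you change cell line or inhibitor, as this guidance rests on GLUTag cells and YM alone.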